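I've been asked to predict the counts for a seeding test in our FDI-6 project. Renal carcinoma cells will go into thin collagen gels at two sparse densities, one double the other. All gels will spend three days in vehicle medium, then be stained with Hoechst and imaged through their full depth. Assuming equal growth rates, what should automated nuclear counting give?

I'm letting a stained part stand for the whole cell, and that fails when injury removes the signal, because the injured cells go uncounted. FDI-6 itself is an example. A high dose can leave about half the cells with no Hoechst-visible nucleus, possibly without a dead-cell dye flagging them. Dosed gels would need objects defined by a whole-cell stain, with absent and fragmented nuclei reported.

But that takes a damaging exposure, and every gel here gets vehicle. Under those conditions, nearly every cell shows its nucleus.

So I expect about twice as many nuclei in the denser gels. I'll stain with 5 µg/mL Hoechst 33342 for 8 minutes, run the ordinary nuclear segmentation, and report the result as cells per gel.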